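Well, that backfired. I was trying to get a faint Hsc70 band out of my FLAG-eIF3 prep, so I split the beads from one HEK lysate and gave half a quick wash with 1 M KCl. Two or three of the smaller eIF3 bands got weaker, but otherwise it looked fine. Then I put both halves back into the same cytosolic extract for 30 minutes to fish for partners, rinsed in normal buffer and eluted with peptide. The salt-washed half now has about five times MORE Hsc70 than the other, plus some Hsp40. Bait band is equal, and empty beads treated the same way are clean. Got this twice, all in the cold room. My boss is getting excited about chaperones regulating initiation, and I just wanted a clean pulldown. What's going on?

Most likely the salt wash turned your eIF3 into a chaperone substrate. The weaker small bands suggest that 1 M KCl stripped subunits, exposing interfaces or loosening the fold of their neighbours. Back in extract, Hsp40 found those surfaces and loaded Hsc70, which can happen even in the cold. Equal bait and clean empty beads argue against loading differences or bead background, but don't show that the complex is intact.

The less likely alternative is that salt removed a partner covering a real chaperone docking site. Either way, both halves saw the same extract and your wash made the difference, so I'd tell your boss this isn't yet evidence of regulation.

To check, I'd do these in order:

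1. Wash beads with 150, 300, 500 and 1,000 mM KCl, keep the washes, and repeat the extract incubation. Hsc70 recruitment should rise as eIF3 subunits appear in the washes. This also gives you your salt limit.

2. Run normal and salt-washed eIF3 on gel filtration or a native gel before it sees extract. Subcomplexes or aggregates would support damage, while an intact complex would make the docking site more interesting.

3. If you want to pursue it, add back the dialysed, concentrated wash or, better, the purified missing subunits before the extract. Less Hsc70 would implicate exposed interfaces, although failure could just mean the damage is irreversible.

For your clean pulldown, stay at 100 to 150 mM KCl and do two or three ten-minute washes with 5 mM neutralised ATP and 10 mM MgCl2. ATP makes Hsc70 release its substrates, whereas salt does little against that hydrophobic grip. Room temperature helps if the complex tolerates it. Hsc70 can reload during fishing, so repeat the ATP wash afterwards, keeping an untreated half because some real partners are ATP sensitive too.

If a faint band survives, I'd live with it. For partner hunting, intact eIF3 with a trace of Hsc70 is the better bait.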